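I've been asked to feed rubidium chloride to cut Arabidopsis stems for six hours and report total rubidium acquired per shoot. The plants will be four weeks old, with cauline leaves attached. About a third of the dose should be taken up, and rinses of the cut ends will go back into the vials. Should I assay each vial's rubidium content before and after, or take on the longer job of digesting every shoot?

The vial method names a disappearance after one destination, which overstates that destination whenever there are others. Sludge tests do this when they call all lost dissolved carbon biodegraded, though some has probably just stuck to solids.

With labeled phenylalanine I would worry. Free label falls 20–30-fold above the basal 2 cm, probably because the base consumes it, so uptake less an assumed consumption badly inflates the upper pool.

But that error needs a fate outside the quantity being reported. Rubidium can't be metabolised into another element or evaporate, and surface liquid goes back to the vial. Whatever lodges at the base still belongs in a whole-shoot total.

I'll use the vials, calculate concentration times volume at the start and finish, and report the difference per shoot.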